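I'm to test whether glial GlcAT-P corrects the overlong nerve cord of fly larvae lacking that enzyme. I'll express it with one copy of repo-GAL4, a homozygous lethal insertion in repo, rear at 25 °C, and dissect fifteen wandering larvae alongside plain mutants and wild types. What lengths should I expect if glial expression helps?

My treated animals gain both a cargo and the means of delivering it, while my baseline gets neither. Whatever delivery does will therefore be booked to the cargo. Plant breeders face this when stem pieces shaken with solvent alone yield some shoots with doubled chromosomes, possibly through stress, and the drug gets the credit.

My delivery is the driver, which interrupts a gene that glia need to differentiate. I couldn't deduce the direction of its effect, but here it is known, if from few larvae: one copy lengthens the already elongated mutant cord by nearly half, probably by reducing repo dosage. So even substantial rescue could leave cords as long as those of plain mutants, and I would wrongly dismiss glia.

I should expect shortening relative to mutants carrying the same driver. I'll add that group (D), matching the driver chromosome and any reporter to my rescue larvae (R). Then I'll report D − R with its confidence interval, and divide it by the gap between D and wild type for the fraction rescued.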